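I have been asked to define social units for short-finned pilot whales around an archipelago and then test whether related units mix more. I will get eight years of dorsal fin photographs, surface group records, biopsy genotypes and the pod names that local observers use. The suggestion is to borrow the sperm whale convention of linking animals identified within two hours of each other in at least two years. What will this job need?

That convention only accumulates meetings and never counts time apart. In one Eastern Caribbean sperm whale population, it can conceal gradual mergers and subdivided units. I shouldn't assume the same of pilot whales, but I should look.

I'll keep the local pod names. Within each provisional unit and well-sampled year, I'll calculate 2x/(a+b), with x the days a pair shares a surface group and a and b their individual sighting days. Eigenvector modularity above roughly 0.3 will suggest subsets.

Then I'll compare same-day sighting rates within and between subsets each year, excluding mothers paired with their calves and taking membership from pod names or another year. Much lower rates between subsets would show a gap, without distinguishing real separation from incomplete photography of a dispersed unit.

Units without gaps can stand. For a lasting gap, I'll first try labelled subsets, and for steadily converging pods, two names and a merger date. I'll test kinship pooled and split, then repeat the between-unit test without any merging pair, since one related pair could carry a weak trend.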